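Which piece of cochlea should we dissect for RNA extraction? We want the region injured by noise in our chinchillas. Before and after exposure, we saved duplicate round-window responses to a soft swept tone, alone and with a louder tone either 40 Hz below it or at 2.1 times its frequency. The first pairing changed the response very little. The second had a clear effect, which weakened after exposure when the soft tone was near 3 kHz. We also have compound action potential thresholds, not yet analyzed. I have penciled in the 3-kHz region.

Your likely target is the 6.3-kHz region. The louder tone saturates outer hair cells near its own characteristic place, so its effect reports on that place, and 3 × 2.1 is 6.3. Cutting at 3 kHz would put you about an octave too far apical.

Confirm this before dissecting. At each soft-tone frequency, subtract the complex response to the pair from the response to the soft tone alone. Estimate noise as half the difference between duplicates, and keep points whose baseline clears it by 6 dB. Plot the change after exposure against the louder tone's frequency. The dip should line up with the action potential threshold shift. Then convert that frequency to distance with a chinchilla cochlear map.

The weak effect of the close pairing is expected even in healthy ears. It selects cells whose currents mostly cancel, leaving roughly an eighth of the total amplitude, against about two fifths for the wide pairing. Wherever it clears noise, it should also dip near 6.3 kHz. This localization has only limited validation, so collect the flanking pieces separately.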